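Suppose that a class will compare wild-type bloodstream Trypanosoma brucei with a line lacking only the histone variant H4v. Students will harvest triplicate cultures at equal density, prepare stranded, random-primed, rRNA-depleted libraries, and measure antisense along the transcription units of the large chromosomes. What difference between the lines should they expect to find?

Abundant mRNA might seem likely to be mistaken for antisense, but stranded libraries keep the two apart.

A subtler issue is that the signal has several sources, and a change in a minor source can vanish among the rest. In worms, cells that scavenge secreted peptide can fail to register release from a few neurons, probably partly because others secrete all the time. Likewise, the 10- to 100-fold higher antisense baseline of depleted libraries probably hides the local peaks that poly(A) selection reveals when the DNA base J is lost. Hence an uncharacterised mutant calls for both methods.

Such concealment requires a change too small to shift the total. H4v loss is known to shift it, and depletion is the preparation that shows this. The class should proceed as planned, normalise to reads per million mapped, and expect roughly 1.6 to 2 times the wild-type antisense across whole units.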